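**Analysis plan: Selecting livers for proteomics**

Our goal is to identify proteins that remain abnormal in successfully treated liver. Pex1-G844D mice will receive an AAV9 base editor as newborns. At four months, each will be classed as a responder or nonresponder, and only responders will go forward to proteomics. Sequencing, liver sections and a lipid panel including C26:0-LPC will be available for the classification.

C26:0-LPC will play no part in selection. At this age it remains at untreated levels in plasma and liver even when the liver has largely recovered, so requiring a decrease would exclude the very animals we want.

Responders must show liver allele correction, with fat staining, total liver C26:0 and phytanic acid approaching wild-type values. Wild types and vehicle-treated mutants of matching age and diet will set the reference ranges. We will tabulate C26:0-LPC and send every qualifying liver for proteomics regardless of that value.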